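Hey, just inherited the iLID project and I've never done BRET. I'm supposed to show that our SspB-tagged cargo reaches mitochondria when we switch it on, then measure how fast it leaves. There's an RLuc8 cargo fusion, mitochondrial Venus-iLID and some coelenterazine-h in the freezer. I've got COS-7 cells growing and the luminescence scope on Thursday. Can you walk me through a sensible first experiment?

Aim on Thursday to record a dark baseline, give one blue pulse, and watch BRET rise and recover. RLuc8 glows blue when given coelenterazine-h and transfers energy to Venus within about 10 nm, so the ratio of Venus to RLuc8 emission should increase when cargo binds at mitochondria. Beforehand, check that the scope has emission filters near 480 and 535 nm and can switch its blue LED off between exposures.

Seed 35 mm glass-bottom dishes on Tuesday. On Wednesday, transfect at about 70% confluence with 200 ng cargo and 800 ng Venus-iLID, since excess anchor leaves less cargo unbound. Prepare three experimental dishes, one with cargo alone to measure bleed-through, and ideally one with Venus-iLID plus RLuc8 lacking SspB as a negative control. Wrap them in foil.

On Thursday, switch to phenol red-free HEPES medium at 37°C. Briefly use Venus fluorescence to focus and confirm mitochondrial targeting, then allow five minutes of darkness, because looking can activate iLID. Add freshly diluted coelenterazine-h to 10 µM, one dish at a time, as the signal fades. Start with 4×4 binning and two to three seconds per channel. Record two minutes of baseline, pulse at 470 nm for one to two seconds with acquisition paused, then immediately record for five minutes. Repeat three times.

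Pulse the control dishes identically. A few seconds of light near 440 nm can dim RLuc8 and raise the ratio for up to two minutes, which could pass for binding and release. Your 470 nm pulse may be harmless, but if the controls dim abruptly or their ratio jumps, shorten it or try 490 nm, checking that iLID still responds.

Subtract background from each channel, calculate the whole-cell ratio, and fit the recovery to an exponential. Expect a half-time of tens of seconds. That reflects iLID switching off as well as cargo leaving, so call it an apparent release rate.

If the signal is dim, average the repeats, since long exposures blur recovery. If it is bright but flat, try a ten-second pulse, on the controls too. A high, flat ratio suggests binding before the pulse, so reduce expression or use the weaker SspB micro variant. As a fallback, fix lit and dark dishes and stain for the cargo, because recruitment can occur with little BRET.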